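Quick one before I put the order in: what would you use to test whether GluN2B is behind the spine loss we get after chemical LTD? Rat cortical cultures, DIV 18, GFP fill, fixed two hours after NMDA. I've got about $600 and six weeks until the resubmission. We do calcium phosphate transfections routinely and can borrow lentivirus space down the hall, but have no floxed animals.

I'd order conantokin-G and use it at 2 µM. It competes at the GluN2B glutamate site and acts acutely, so the spines develop normally beforehand. The usual choice, Ro 25-6981, reduces current but can give a false negative, because NMDA can shrink spines through agonist binding without ion flow. That applies to hippocampal slices and may not hold for spine loss in your cultures, so check with MK-801. Add D-APV if you have none, and confirm the peptide's price and delivery time.

1. Make a 1 mM stock in water and freeze single-use aliquots, matching the vehicle in all wells.
2. Preincubate for 40 minutes, and keep the drug present during NMDA and the washes. Return the cells to saved conditioned medium containing it.
3. Run vehicle and conantokin-G, each with and without NMDA, plus NMDA with 50 to 100 µM D-APV to show that the loss can be blocked, and NMDA with 10 µM MK-801.
4. Use at least three independent cultures, with 10 to 15 neurons per condition in each. Count blind and test the interaction between drug and NMDA, accounting for culture.

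Plate staggered cultures over the next two weeks, because reaching DIV 18 takes nearly half your time.

A rescue would support a GluN2B requirement, though the peptide's selectivity isn't fully characterized and it also blocks receptors containing both GluN2A and GluN2B, which are common at this age.

If MK-801 prevents the loss, ion flow probably matters, and 1 µM Ro becomes a useful cross-check, as does 3 µM ifenprodil, though it has more off-target effects. If the reviewers specifically want genetic evidence, cotransfect a published GluN2B shRNA with your GFP about five to seven days before treatment, alongside scrambled and shRNA-resistant rescue controls. That's realistic only if you can get the plasmids now, and knockdown can itself lower spine density. I'd skip lentivirus, since sparse transfection suits spine counting and making virus would use up your slack.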